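Hidden molecules get scored as missing ones, and my reading turned up two examples. After cells are oxidized, a protein can disappear from its usual place on an immunoblot while mostly still being there. Some reversible change probably blocks the antibody's foothold.

And proteins with lipid anchors, normally recognized by moving into detergent, partly stay in water when aggregated. Unfolding corrects this, probably by uncovering the lipid. Each readout depends on the sample's condition.

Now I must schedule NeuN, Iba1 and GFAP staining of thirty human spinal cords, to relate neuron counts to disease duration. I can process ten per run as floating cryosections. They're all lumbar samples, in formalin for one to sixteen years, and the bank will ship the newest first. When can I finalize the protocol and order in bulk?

My samples differ in condition too, with crosslinking in place of oxidation or clumping, and it probably hides NeuN sites. A protocol settled on the first shipment could make later cords look neuron-poor, and I can't count on unmasking to rescue them.

In cortex, even after retrieval, Abcam's rabbit monoclonal ab177487 can work at one year and fail from five, while mouse monoclonal ab104224 can hold up for twenty. Clonality tells me nothing. Results vary by lab, and for cord I only have a suspicion.

I'll request the oldest block now, test both antibodies on it and the newest, starting ab104224 at 1:5,000, and order only when one stains both. Then I'll spread fixation durations across runs and adjust each stain separately, as NeuN, Iba1 and Nissl may drop while GFAP rises.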